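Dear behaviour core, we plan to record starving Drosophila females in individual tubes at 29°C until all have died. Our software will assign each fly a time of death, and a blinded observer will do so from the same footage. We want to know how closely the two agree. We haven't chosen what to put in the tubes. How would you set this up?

Starving animals to death involves changing more than their calories, and those other changes can bring death forward. On PBS agar, for reasons not yet known, flies can die sooner than their reserves require. That produces an error when survival is taken to show how long the reserves last.

Your result, though, is the difference between two readings of the same death. If a fly dies two days early, it does so for both the software and the observer, and the shift cancels.

Ordinary PBS agar will do. Put a plug in each tube, keep the chamber humid, record until the last death, and compare the paired times.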